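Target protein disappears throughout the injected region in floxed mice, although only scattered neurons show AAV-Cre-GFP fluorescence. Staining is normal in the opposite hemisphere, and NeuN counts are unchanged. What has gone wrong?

Most likely, Cre has recombined far more neurons than the GFP reveals, because levels too low to see can still delete a floxed gene. Your dark neighbors are therefore unsafe controls.

- Stain existing sections with anti-GFP to reveal weak expression, then confirm recombination with a reporter such as Ai14 or an in situ probe for the floxed exon.
- For sparse deletion, try 10-, 100- and 1,000-fold virus dilutions with a Cre-dependent reporter, checking protein loss after three to four weeks.
- If dark cells retain the exon, consider loss of protein normally secreted by the green cells or carried in their processes. Inject wild-type mice to exclude an effect of the virus itself.

If you wanted regional deletion, these animals may be perfectly usable.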